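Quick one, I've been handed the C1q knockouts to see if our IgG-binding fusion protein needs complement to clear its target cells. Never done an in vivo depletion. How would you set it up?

I'd compare knockouts with matched wild types, ideally littermates, giving each either fusion protein or a non-binding control. Start with five or six per group at 8 to 12 weeks, since older knockouts can develop autoimmunity.

If your protein works through circulating IgG, give all groups, pilot included, one batch of polyclonal IgG it binds (try 1 mg human IgG intraperitoneally a day ahead). Knockouts may differ in IgG subclasses even when totals match, which can mimic complement dependence. Add unsupplemented groups if mice allow.

First, pilot the protein in wild types at roughly 10, 50 and 250 µg intravenously. Bleed beforehand and at 1, 24 and 72 hours, then pick the lowest dose giving about 70 to 80% depletion, because saturating doses can hide a complement contribution. In the main experiment, take an early bleed, then blood and spleen at the pilot's nadir. Use counting beads and identify targets with a marker your protein doesn't mask.

If targets are rare or differ between genotypes, inject a 1:1 mix of differently labelled target and non-target cells, about five million each, and follow their ratio.

Since your protein binds IgG, confirm that it binds mouse IgG if that's the intended ligand, and that it still reaches its targets in whole blood. Circulating IgG could soak it up or form complexes, so watch for anaphylaxis during the first hour.

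Lost depletion in knockouts suggests C1q dependence if it persists despite added IgG. Preserved depletion only shows that the classical pathway is dispensable under those conditions, so follow up with C3 knockouts or cobra venom factor, and FcR gamma chain knockouts to test Fc receptors.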